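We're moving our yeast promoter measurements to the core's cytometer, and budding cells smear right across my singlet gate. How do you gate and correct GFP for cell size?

That smear is normal, because a mother with its bud looks like a doublet. I'd use a generous singlet gate that keeps budded cells and removes only clear clumps, then correct for size. Gating tightly enriches for G1 cells, which can bias promoter measurements.

Start with cultures in log phase, around OD 0.2 to 0.6. Dilute into filtered PBS or low fluorescence medium, sonicate for a few seconds at low power to separate finished divisions, and check once under a microscope. Run at a low flow rate and collect 20,000 to 50,000 events. Gate on time to remove unstable flow, then on FSC-A against SSC-A to remove debris, and finally on FSC-A against FSC-H or pulse width. You will often see two overlapping groups, roughly unbudded and budded. Keep both and trim the wide tail, using the same gates throughout.

For routine comparisons, divide each cell's GFP-A by its FSC-A on linear values, take the median, and subtract the same figure for a nonfluorescent parent strain. Plot the ratio against FSC-A to check that it is roughly flat, since scatter is only a proxy for volume. If it slopes, regress GFP on FSC and SSC and compare samples at a common size. For noise measurements, use the regression residuals or a narrow scatter gate, which is simpler but discards most events.

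If your strains or treatments change cell size much, the best option is an integrated constitutive red protein, such as mScarlet-I driven by TEF1. The background-subtracted green to red ratio corrects for both size and general expression capacity, provided the treatment doesn't affect the reference. Include single colour controls for compensation.

On your first visit, set voltages so that the parent sits just above the noise and your brightest promoter stays on scale. Save that template, and run calibration beads and one reference strain every session so that different days can be compared.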